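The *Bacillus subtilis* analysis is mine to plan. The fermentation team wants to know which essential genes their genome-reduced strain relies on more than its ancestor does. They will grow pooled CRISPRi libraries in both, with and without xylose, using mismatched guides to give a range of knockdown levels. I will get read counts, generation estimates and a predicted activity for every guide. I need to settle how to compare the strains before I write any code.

My first thought is to take the area between each gene's two curves, which is reasonable where both decline gradually. But I know that in *M. tuberculosis* strain comparisons it can miss genes that start out very sensitive and get more so, since some have no dose response. Comparing the fits at zero predicted strength picks up additional candidates in that organism. Whether it will do so in *Bacillus* with these guides isn't established, so I'll compute both without promising the team extra hits.

I need log2 fold changes, xylose over no xylose, at equal generations for the two strains. Predicted activity becomes s, on a scale of 0 to 1. I must not write a filter that throws away genes for being flat when they are strongly depleted.

For each gene in each strain, a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))) will give me a plateau B, a steepness H and a midpoint M. It is tempting to send the curve through the origin, but s = 0 stands for the weakest imaginable guide that still targets the gene, and that guide may well repress. So f(0) stays free, and M has to be allowed below zero for a curve to begin near its plateau.

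Then I'll calculate area and f_reduced(0) − f_ancestor(0). A negative second score predicts that the mildest knockdown is harder on the reduced strain. Either 95% posterior interval clearing zero makes a candidate. Insisting on agreement would defeat the purpose of the second score.

Where only the intercept makes the call, a bad fit could be responsible. I'll pull those genes' raw weak guides and see whether several consistently differ between strains by more than guides of similar depletion in uncalled genes do. That would point to an effect of the gene itself.

The team will get one table containing both sets of candidates, marked by score, with the raw-guide check alongside.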